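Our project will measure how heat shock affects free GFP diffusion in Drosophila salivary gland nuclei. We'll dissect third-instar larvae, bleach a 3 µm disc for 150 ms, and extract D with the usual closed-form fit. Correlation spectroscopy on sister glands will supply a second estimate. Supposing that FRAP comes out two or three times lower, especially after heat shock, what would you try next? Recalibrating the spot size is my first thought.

An error in spot size should affect both conditions much alike. More telling is that you perturb the sample for an appreciable time, then analyse it as though a uniform population had been marked in an instant. Whatever stays put during a prolonged exposure is marked most, so a rare, sluggish class can distort the rate assigned to everyone.

In your glands, diffusion during the 150 ms could depress both FRAP values. If heat shock also leaves a few percent of GFP moving slowly, that value would sink further, suggesting that all the protein had slowed when its fast D had not altered. Treat this as a hypothesis for flies. Evidence for slow free fluorescent protein is inconsistent between labs, even within one cell line.

To test it, compute the recovery inside the real nuclear shape, with the full bleach and the lag before acquisition. Fit control and shocked glands with one component to begin with, tails included, and see whether the mean residuals depart from zero in the first frames. Compare one- and two-component residuals for your correlation curves too, remembering that a good single fit there cannot exclude a small pool.

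For the FRAP data, try a slow fraction starting at 0.05, with coefficients near 1 and 50 µm²/s. Keep it only in a condition where it abolishes a repeatable departure. Then report the effect of heat shock on the fast D apart from its effect on the slow fraction.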